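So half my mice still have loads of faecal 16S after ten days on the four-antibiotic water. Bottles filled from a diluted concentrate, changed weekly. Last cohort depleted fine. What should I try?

Make the cocktail fresh from powder at drinking strength and change it every two to three days. Assuming the usual mix, that is 1 g/L each of ampicillin, neomycin and metronidazole, with 0.5 g/L vancomycin, protected from light. Meanwhile, sort your results by cage and bottle, and check these causes in order.

1. The bottles may have received unequal doses. Metronidazole dissolves to only about 10 g/L at room temperature and can crystallise in a chilled concentrate, while ampicillin degrades faster in strong solution. Sediment, older stock or failures that follow filling order point here, and fresh preparation fixes both problems.

2. Some mice may be avoiding the bitter metronidazole, especially if cagemates differ. Weigh mice and bottles daily, expecting roughly 3 to 5 mL of intake per mouse. Add about 1% sucrose, including for controls, or omit the metronidazole. Involve your vet if mice look dehydrated or approach your weight loss limit.

3. A resistant organism may have taken over, usually in whole cages. Plate fresh pellets on blood agar aerobically and anaerobically, and on MacConkey. Heavy growth of one colony type suggests this. Longer treatment is unlikely to help, so test susceptibility or replace those animals.

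4. The signal may not come from live bacteria. If cultures are negative, run an extraction blank and a chow sample, since dead bacteria and plant organelles in feed can amplify. Compare copies per milligram of faeces with untreated controls.

Move the mice to sterile cages at each bottle change to limit reseeding from faeces, and retest after five to seven days, looking for at least a hundredfold to thousandfold drop.

If intake remains uneven, switch to gavage with protocol approval. A common regimen is vancomycin at 50 mg/kg plus neomycin and metronidazole at 100 mg/kg each, twice daily, keeping ampicillin in the water.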